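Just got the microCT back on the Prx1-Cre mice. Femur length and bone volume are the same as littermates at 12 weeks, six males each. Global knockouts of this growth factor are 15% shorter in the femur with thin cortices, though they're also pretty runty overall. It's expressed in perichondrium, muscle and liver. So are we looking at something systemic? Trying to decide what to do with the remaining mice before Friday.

Possibly. A systemic effect is my best bet given the runting, but the result only points that way if the gene really was deleted. Even an early, standard driver can spare cells that keep supplying a secreted factor. Prx1-Cre covers limb perichondrium and leaves liver and muscle fibres intact, so circulating factor or supply from neighbouring muscle could both explain normal bones. The global phenotype could also simply reflect poor general growth. Six per group should readily reveal a 15% length difference, although it could miss a modest cortical change.

Before Friday, check recombination in periosteum or marrow-flushed limb bone from a spare mutant and control, ideally with qPCR inside the floxed exon. Look at cortical thickness and area at the midshaft in your existing scans, since bone volume can hide altered geometry. Also compare femur length with body length in the globals, as proportionate shortening would favour a general growth defect.

I'd keep a couple of breeding pairs, with Cre on the male side because it can recombine in the female germline, and not expand. From the rest, including females, collect weights, body lengths, serum, liver, muscle and bones, fixing one hindlimb and freezing the other.

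If deletion is nearly complete, Alb-Cre is the next cross, particularly if the factor circulates, with a muscle driver after that. Otherwise, try Prx1-Cre on a flox/null background or a second perichondrial driver, even a later one, before dismissing a local role. Switching drivers gives mixed results and may not help here, so check deletion in embryonic perichondrium with each. Meanwhile, report "no difference detected in Prx1-Cre mutant males at 12 weeks", without calling the local source dispensable.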